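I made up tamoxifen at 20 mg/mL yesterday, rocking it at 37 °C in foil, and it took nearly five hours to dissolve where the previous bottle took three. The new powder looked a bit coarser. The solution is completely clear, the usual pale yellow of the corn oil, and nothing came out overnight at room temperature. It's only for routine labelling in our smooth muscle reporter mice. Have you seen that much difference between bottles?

Three hours versus five is well within normal variation, and the coarser powder explains it, since larger crystals have less surface exposed to the oil. Many protocols leave it at 37 °C overnight anyway. A clear, normally coloured solution that stays dissolved is fine to use at your usual dose.

Keep it dark, and if you refrigerate it, warm it and check for crystals before drawing it up. For the next batch from this bottle, vortex it occasionally or just set it rocking the evening before.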